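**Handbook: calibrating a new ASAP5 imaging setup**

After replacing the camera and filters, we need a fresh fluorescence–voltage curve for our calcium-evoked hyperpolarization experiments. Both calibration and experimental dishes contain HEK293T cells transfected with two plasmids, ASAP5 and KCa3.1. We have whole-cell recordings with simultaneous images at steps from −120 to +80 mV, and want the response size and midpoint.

A coexpressed channel is a concern when it is Kir2.1, which reduces ASAP-type responses and shifts their midpoints positive even without passing current. The channel here is KCa3.1, which is not known to interfere, and no Kir2.1 has been added. Use the ordinary calibration.

1. Review seal quality and series resistance, because large potassium currents can pull the membrane away from the command voltage.
2. Subtract background and correct for bleaching, because both distort fractional changes.
3. Divide each cell's steady fluorescence by its value at −120 mV, so that cells of different brightness can be compared.
4. Fit F(V) = Fmax − A/(1 + exp(−(V − Vh)/k)) to each cell, where A is amplitude, Vh is midpoint and k is slope factor. Separate fits keep poor recordings from hiding in an average.
5. Report Vh and ΔF = F(−120) − F(+80) with their spread, so that users know the calibration's precision.
6. Apply the mean curve to experiments with the same optics and temperature, since these affect the response. Keep the present channel and sensor.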